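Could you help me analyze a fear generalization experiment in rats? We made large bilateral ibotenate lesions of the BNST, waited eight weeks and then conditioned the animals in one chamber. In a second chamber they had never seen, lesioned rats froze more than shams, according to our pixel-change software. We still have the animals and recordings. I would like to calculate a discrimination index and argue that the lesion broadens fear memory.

What stands out is that the extra freezing appears in an unfamiliar chamber two months after destruction of a mostly GABAergic nucleus. In male mice, chronic loss of those neurons can produce epilepsy, with attacks apparently provoked by novelty. Your nonselective lesion removes them too, and pixel-change software cannot distinguish fear from seizure-related stillness. Whether rats share the risk is uncertain, so test it before interpreting an index.

1. Have a blinded observer review the footage for facial twitching, nodding, clonus and falls, and look up any unexplained deaths.
2. Most importantly, collect synchronized video-EEG from lesioned and sham rats for several days at home, then through transfer and testing in the training chamber and a new one.
3. Compare freezing bouts with baseline and sham traces, looking for spikes or large discharges followed by flattening.
4. Report seizure incidence. Calculate (training − novel)/(training + novel) from percent freezing, with and without the intervals from seizure onset to EEG recovery.

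A surviving difference may still reflect epilepsy, and brief surface recordings can miss infrequent or deep seizures.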